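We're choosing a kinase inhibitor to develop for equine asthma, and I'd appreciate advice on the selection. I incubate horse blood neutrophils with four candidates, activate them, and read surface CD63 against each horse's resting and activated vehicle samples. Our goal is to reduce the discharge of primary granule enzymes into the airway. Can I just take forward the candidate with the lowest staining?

Measure discharged myeloperoxidase first, or you might discard your best blocker. Depending on the target, CD63 arriving on other vesicles can keep staining near half even when enzyme release stops. That rests on sparse mouse evidence, so collect both measurements in your horses.

Pair every candidate's activated sample with a drug-treated resting sample, since kinase inhibition may lower baseline CD63. With Δ meaning activated minus matching resting, percent inhibition is 100 × (1 − Δdrug / Δvehicle). Select the nontoxic candidate with the greatest average myeloperoxidase inhibition across at least three horses.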